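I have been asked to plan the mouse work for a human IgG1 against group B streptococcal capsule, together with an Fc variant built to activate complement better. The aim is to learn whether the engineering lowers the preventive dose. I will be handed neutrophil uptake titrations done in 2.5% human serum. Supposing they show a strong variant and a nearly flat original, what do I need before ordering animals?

My temptation will be to write off the original, but diluted human serum can't tell me it is inactive in a mouse. The pneumococcal antibody Dob1 can look just as flat, yet drive uptake in mouse serum and protect mice. I don't know that this carries over to group B streptococcus, so I need to check before promising a large dose saving.

I'll keep the human data for selection. Then I'll titrate both antibodies against our challenge strain in human serum and serum from our recipient mice, starting at 2.5% plus one higher concentration, with one batch of human neutrophils. I'll compare raw fluorescence against no-antibody, irrelevant-IgG and heat-inactivated wells. If the curves draw together, I'll budget for a smaller difference. If mouse serum supports nothing, I'll test its complement.

That plate isn't a proven forecast of protection, so it won't remove any group. Tripling the parent can roughly match the mutant for Dob1, which gives me a starting point. I'll order for buffer, variant, equal-dose original and triple-dose original.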